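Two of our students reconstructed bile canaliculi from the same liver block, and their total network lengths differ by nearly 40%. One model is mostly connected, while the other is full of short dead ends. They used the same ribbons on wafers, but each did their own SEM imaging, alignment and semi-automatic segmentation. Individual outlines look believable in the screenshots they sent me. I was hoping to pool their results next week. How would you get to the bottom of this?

My best bet is that the fragmented model is losing connections through segmentation or alignment, since healthy canaliculi form a largely continuous network. The other could contain false joins, though, and screenshots won't reveal either error. Hold off pooling for now.

First confirm that they measured the same region and volume, with correct pixel sizes and section thickness, and run both masks through identical skeletonization and pruning. Then follow about 20 dead ends through consecutive sections in both stacks:

- If the lumen continues but the label stops, segmentation is dropping narrow or microvillus-filled stretches. Adjust the threshold or size filter, or retrain on those examples. If the tool carries seeds between images, also ask whether sections were skipped. Seeds miss small profiles more often across wider gaps, so skipping can add corrections despite fewer images. This may not hold for canaliculi at your spacing, so check by retracing a short stretch using every section.
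- If neighboring structures jump too, or ends cluster at particular sections, check for missing or misordered sections and realign elastically.
- If the lumen is clear in only one stack, compare resolution, focus and charging, and reimage where needed.
- If the connected model crosses places with no lumen bounded by hepatocyte membranes and tight junctions, remove those joins.

If that is inconclusive, have each student segment the same small volume from both stacks. A difference that follows the student implicates segmentation, while one that follows the stack implicates imaging or alignment.

Then rerun with one protocol, checked against a hand-traced subvolume. If time runs short, proofread and use the better reconstruction. Both describe the same tissue, so they count as one biological sample.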